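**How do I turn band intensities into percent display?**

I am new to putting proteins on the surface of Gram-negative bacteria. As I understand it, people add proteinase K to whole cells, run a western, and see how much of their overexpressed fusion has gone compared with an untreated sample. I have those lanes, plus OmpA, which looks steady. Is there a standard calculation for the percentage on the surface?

**Best answer:** You need another band first. Stressful fusions can admit protease to the periplasm while OmpA stays nearly intact, so even losing half your fusion may mean no display. Reprobe those same samples for a soluble periplasmic protein such as SurA. Work out treated/untreated for the fusion (F) and SurA (S). Similar values leave exposure unproven. Only when F is clearly lower should you use 1 − F/S, a rough, unvalidated estimate that is best avoided if S is low. Then confirm by staining unpermeabilized cells, with displayed and periplasmic controls.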